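Extraction tests are supposed to identify proteins covalently joined to a bacterial wall, by washing the others away. Some unbonded proteins, however, withstand both salt and detergent. Released only when the wall is digested, they are wrongly classed as anchored.

Image overlap is supposed to identify the proteins of caveolae, tiny pockets in cell membranes. Yet proteins edging a different kind of pit nearby can overlap them and be included. Neither test separates residents from close neighbours.

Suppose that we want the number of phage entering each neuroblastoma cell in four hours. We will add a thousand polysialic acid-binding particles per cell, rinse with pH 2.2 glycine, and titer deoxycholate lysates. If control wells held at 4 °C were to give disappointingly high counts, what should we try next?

Resistance to washing is again being taken for incorporation, which lets clinging material inflate the result. Surface phage persists like the unbonded protein, and lysis merges compartments as the image does. Chilled cells bind phage without admitting it, so their plaques would warn that entry is being overestimated.

Acid can harm cells before it clears this phage, and proteases inactivate it incompletely. Switch to competition, with three five-minute incubations at 37 °C in fresh medium containing 1 mg/mL polysialic acid, then five PBS washes. The chilled controls should drop to background. In every assay, also titer identically processed unlysed cells and, provided that their count is relatively small, subtract it from the lysed count.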